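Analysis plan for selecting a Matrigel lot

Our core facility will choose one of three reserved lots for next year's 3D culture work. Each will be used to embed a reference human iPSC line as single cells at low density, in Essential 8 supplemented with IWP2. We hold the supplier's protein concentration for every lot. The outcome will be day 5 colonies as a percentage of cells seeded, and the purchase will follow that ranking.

All lots will be assessed with 10 µM Y-27632 plus 1% serum albumin, the latter for the first 24 hours. Without albumin, which this medium lacks, the inhibitor rescues sparsely embedded cells incompletely and could leave too few colonies to rank the gels reliably. We anticipate survival similar to that in 10% CloneR. Since findings elsewhere are mixed, we will first test the two additives singly and jointly against CloneR, using triplicates in our current lot. The seeding medium will then be fixed for all candidates.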